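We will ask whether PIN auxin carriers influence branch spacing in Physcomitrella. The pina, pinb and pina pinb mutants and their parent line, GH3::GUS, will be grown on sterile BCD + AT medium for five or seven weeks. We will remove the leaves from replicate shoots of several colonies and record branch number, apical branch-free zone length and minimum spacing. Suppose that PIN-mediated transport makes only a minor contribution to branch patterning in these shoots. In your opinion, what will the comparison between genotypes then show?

I first want to know what separates these lines besides their PIN genes. All carry GH3::GUS, and an insertion could conceivably alter branching relative to wild-type moss. Because the comparator is the actual parent, though, any independent effect of the reporter is shared. Would it really cancel? It would fail to do so if it interacted with PIN loss, or suppressed branching so strongly that no difference could appear. The construct uses an auxin-responsive promoter to make a marker enzyme, and does not itself make the auxin-conjugating GH3 protein. I see no good reason to expect either problem, and the parent's own branch pattern would expose a severe defect.

I also wonder whether equal culture age means equal shoot development. PIN loss can affect leaf growth and the timing of shoot formation, particularly in the double mutant, and a shorter shoot can have fewer branches with unchanged spacing. That difference would not cancel just because the plates were harvested together. Still, it would chiefly affect total branch number. Once shoots are long enough to branch, the apical branch-free zone and minimum spacing should be much less sensitive to it. I would note shoot length or leaf count while stripping the leaves, and compare similar shoots within each harvest age.

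Finally, I consider redundancy, since PINA and PINB could cover for one another in the single mutants. The double mutant addresses that, and it is where I would expect any small effect to surface.

Given a minor PIN contribution, I expect broadly similar branching in all four genotypes. The single mutants should be close to, or indistinguishable from, GH3::GUS. The double mutant may show a modest shift in branch number, spacing or branch-free zone length, but should retain an inhibited region below the apex and recognisably spaced branches beneath it.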